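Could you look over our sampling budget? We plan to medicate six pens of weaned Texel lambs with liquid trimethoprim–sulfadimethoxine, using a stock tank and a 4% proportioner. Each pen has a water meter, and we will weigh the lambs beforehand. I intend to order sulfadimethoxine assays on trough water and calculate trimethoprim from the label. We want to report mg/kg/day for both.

Your trimethoprim figure could be more than ten times too high. Most of that drug can fail to reach the trough even when the stock looks uniform and sulfadimethoxine arrives near target. The evidence comes from a single product and water system, so budget to find out what yours delivers.

First, order both assays on every sample. This matters more than anything else in the plan.

Second, collect from several troughs just before the daily stock change, then at 1, 4, 8 and 12 hours. Sulfadimethoxine delivery can itself be erratic, so one sample will not do.

Third, compare each drug with its own target. Multiply its measured concentration by the litres drunk in each interval, sum over the day and divide by the pen's total weight. Enter any unassayed drug as not determined.

Finally, reconsider the combination. Very little oral trimethoprim enters a weaned lamb's circulation, so improving delivery would probably gain little. If your aim is simply treatment, choose sulfadimethoxine alone through a 10% pump, and keep sampling to catch its occasional large dips.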